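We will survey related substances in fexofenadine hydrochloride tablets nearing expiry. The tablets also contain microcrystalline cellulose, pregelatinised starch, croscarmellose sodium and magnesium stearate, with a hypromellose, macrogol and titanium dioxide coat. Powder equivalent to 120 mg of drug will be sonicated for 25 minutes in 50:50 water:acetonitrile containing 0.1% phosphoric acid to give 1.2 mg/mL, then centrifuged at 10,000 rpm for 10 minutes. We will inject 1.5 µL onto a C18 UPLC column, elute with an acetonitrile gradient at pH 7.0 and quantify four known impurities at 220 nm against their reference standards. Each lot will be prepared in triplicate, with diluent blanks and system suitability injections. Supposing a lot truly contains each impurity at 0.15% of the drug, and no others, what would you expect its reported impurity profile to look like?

Let's start with what the tablet extract contains that our standards and blanks don't, which is the excipients. Each impurity will be at 1.8 µg/mL, so a coeluting absorber equivalent to roughly 0.2 µg/mL would add a tenth to its result. Could these ingredients supply that? Cellulose, croscarmellose, titanium dioxide and most of the starch and stearate will spin down. Hypromellose and macrogol can dissolve, but they barely absorb at 220 nm, so a retained peak of that size is unlikely. A placebo extract would confirm this.

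Next we ask about recovery, because losses to tablet solids wouldn't cancel against solution standards. Croscarmellose can bind amines such as these, but our acid largely protonates its carboxylates, and 50% acetonitrile discourages hydrophobic adsorption. Losses should be small. Differences in UV response do cancel, because we calibrate each impurity against its own standard.

So we should expect four impurity peaks, each reporting close to 0.15%, for a total near 0.60%, alongside the main fexofenadine peak. We may see a solvent-front disturbance and gradient features shared with the blank, but we shouldn't expect additional reportable peaks from the excipients.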